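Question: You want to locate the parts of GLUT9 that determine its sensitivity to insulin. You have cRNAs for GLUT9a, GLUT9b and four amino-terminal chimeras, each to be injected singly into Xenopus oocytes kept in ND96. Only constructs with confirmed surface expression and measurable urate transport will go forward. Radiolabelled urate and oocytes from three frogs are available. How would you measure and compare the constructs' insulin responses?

Model answer: Chimeras often misfold or fail to reach the membrane, but the entry criteria already exclude those that do.

More consequential is that every construct depends on a signal relayed by the host cell. The bathing medium can set the size of such a response, and can also alter the resting activity against which it is measured. Differences produced by the conditions are then easily assigned to protein structure.

Here the relay starts at the oocyte's insulin receptor, and the convenient bath would be ND96. In it, GLUT9b responds slightly and GLUT9a hardly at all, inviting a search for a regulatory element unique to GLUT9b. Yet both respond when K⁺ is absent, with GLUT9a ahead in fold terms. Stronger signalling is the probable reason, although voltage and direct effects on the transporter remain possible.

Because even 2 mM K⁺ can obscure the response being mapped, I would replace ND96's KCl with equimolar NaCl for both a 30-minute insulin pretreatment and a 60-minute uptake, checking linearity. I would test 50 nM to 1 μM insulin and keep a parallel ND96 series, each buffer having untreated and water-injected controls.

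Without K⁺, GLUT9b's baseline is nearly triple GLUT9a's, and the chimeras' baselines may diverge too. I would therefore calculate both the background-corrected fold change and the absolute increment for every construct, and assign no sensitivity domain on a difference in ratios alone.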